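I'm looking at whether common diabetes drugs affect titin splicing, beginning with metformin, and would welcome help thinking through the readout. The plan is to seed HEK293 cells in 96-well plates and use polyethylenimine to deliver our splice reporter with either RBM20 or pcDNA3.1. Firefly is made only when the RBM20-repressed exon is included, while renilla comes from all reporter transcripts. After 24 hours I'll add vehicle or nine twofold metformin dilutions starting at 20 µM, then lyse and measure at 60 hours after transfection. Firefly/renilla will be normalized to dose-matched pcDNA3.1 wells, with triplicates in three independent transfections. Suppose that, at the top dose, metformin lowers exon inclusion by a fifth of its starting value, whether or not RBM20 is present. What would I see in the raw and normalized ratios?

Raw firefly/renilla would fall by about 20% in both the RBM20 and pcDNA3.1 wells, and the normalized ratio would stay unchanged.

For illustration, if vehicle gives 1.00 with pcDNA3.1 and 0.30 with RBM20, the top dose would give about 0.80 and 0.24. Both pairs normalize to 0.30, because the same factor multiplies numerator and denominator. Luciferase made before dosing could soften the raw drop slightly, although 36 hours allows substantial turnover.

Metabolic stress could in principle distort luciferase output, but metformin generally needs high micromolar to millimolar concentrations to impair cells like these. Your 20 µM top dose is near therapeutic plasma levels, and HEK293 cells take the drug up poorly, so toxicity is not a plausible source of the drop.

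Your normalization therefore isolates changes in RBM20-dependent repression. To see the RBM20-independent effect you describe, also plot each plasmid group against its own vehicle wells within each transfection. Both curves should reach about 0.8 at 20 µM.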